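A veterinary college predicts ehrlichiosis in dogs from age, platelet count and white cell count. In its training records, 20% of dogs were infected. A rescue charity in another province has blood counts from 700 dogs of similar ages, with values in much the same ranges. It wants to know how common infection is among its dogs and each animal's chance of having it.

Run confirmatory tests on a random sample of the charity's dogs, and adjust the model to the prevalence you measure.

**1. Why not estimate prevalence from the 700 scores?**

Expectation-maximisation and confusion-matrix inversion assume that infected and uninfected dogs each look the same at both sites. Other tick-borne infections can lower platelets and be counted as ehrlichiosis. Averaging scores instead pulls towards 20%. None is dependable. This caution comes from human dengue, so the error in dogs is uncertain until checked against diagnoses.

**2. Which dogs should be tested, and how many?**

Choose without looking at scores, since testing suspicious dogs inflates prevalence. For prevalence π and 95% margin d, use n = 3.84π(1 − π)/d². Assuming π = 0.5, a ten-point margin needs 96 dogs.

**3. If prevalence were 40%, what would a prediction of 0.50 become?**

Multiply its odds by (0.40/0.60)/(0.20/0.80), giving odds of 2.67 and a probability of 0.73. Improvement is not guaranteed, so check calibration on separate confirmed dogs before choosing a local treatment threshold.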